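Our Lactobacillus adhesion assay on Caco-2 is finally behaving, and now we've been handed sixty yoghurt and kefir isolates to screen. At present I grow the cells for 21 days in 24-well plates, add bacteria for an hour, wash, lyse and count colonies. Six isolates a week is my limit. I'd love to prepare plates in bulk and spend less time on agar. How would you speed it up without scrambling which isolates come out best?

I would move to live Caco-2 in 96-well plates, screen by fluorescence and count colonies only for the finalists. Seed black, clear-bottomed plates weekly at about 10,000 cells per well and keep the 21 days. Three or four plates will hold all sixty isolates in triplicate with controls.

Label washed bacteria with 10 to 50 µM CFDA-SE for 30 minutes at 37°C, wash well, and keep your current dose per cm² and one-hour incubation. Read before and after washing, subtract cell-only background and express binding as a percentage of each isolate's own input, because labelling varies between strains. Put a strong and a weak binder on every plate, and repeat with three independent cultures.

First check that six to eight isolates you have already ranked come out in similar order. Afterwards, confirm the top ten or so with your original assay, along with any that label poorly or clump, since aggregates distort both readouts. Spotting 10 µl drops of each dilution on MRS saves most of the agar.

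Fixed plates would store, but fixation alters the surface that bacteria bind and can affect strains differently. If you need them, try 4% PFA for 15 minutes, quench with 100 mM glycine, and adopt them only if stored plates reproduce your live ranking.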